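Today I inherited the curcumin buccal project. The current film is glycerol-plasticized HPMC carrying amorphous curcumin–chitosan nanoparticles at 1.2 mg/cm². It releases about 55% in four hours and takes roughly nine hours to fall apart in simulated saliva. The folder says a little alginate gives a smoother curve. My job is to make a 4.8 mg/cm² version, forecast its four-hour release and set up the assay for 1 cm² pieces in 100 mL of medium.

The natural first move is Higuchi scaling: four times the load gives twice the mass, about 1.3 mg/cm². My cautious fallback would be today's 0.66 mg/cm². But even that is no floor. This gel persists while the particles dissolve within it, so extra curcumin can build supersaturation and precipitate before escaping. Released mass could actually drop.

I will plan for a few percent. Taking 4%, and assuming the payload assays on target, 4.8 mg/cm² × 1 cm² × 0.04 ÷ 100 mL is about 2 µg/mL. That calls for low standards and barely diluted first samples.

I will cast the target loading straight away in both HPMC and hydroxypropyl starch, keeping the old film as a control. For each, I will record disintegration time and full curves in percent and mg/cm², after confirming that the medium can dissolve the whole dose.

If HPMC collapses, the faster-disintegrating starch is my route, subject to uniformity and storage crystallinity checks. Alginate and plasticizer changes can wait, since gains at low loading need not carry over. Precipitation is only an inference, so I will save spent films for assay and diffraction.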